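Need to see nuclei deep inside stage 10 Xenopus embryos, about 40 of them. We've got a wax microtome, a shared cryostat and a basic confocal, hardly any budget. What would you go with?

I'd halve them, clear them and use the confocal. Yolk blocks the view in intact, uncleared embryos, and halving 40 is much quicker than sectioning them.

Fix in MEMFA for 2 hours, rinse in PBS and cut through the dorsal lip with a razor blade. If pigment is in the way, bleach under a lamp in 1% hydrogen peroxide, 5% formamide and 0.5x SSC. Stain overnight at 4°C in about 1 µM TO-PRO-3, since yolk autofluorescence is lower in far red. Propidium iodide after RNase is a cheaper substitute.

Wash, dehydrate through to three changes of absolute methanol, and clear in BABB (one part benzyl alcohol to two parts benzyl benzoate). Image cut face down on a coverslip at 10x or 20x, expecting a couple of hundred microns of useful depth. Try five first, and orient them before clearing, as they become almost invisible. BABB attacks polystyrene and objectives, so use glass and wear gloves.

Wax is better if you need every nucleus or confocal time is expensive. Dehydrate, leave in xylene overnight (12 to 16 hours), which can help the crumbly yolk cut intact, then give an hour in wax at 65°C. Try spares first, and lengthen the wax step if the centres stay soft. Embed several per block, cut at 10 µm and stain with DAPI or haematoxylin. I'd only use the cryostat for an antibody that won't tolerate solvents.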